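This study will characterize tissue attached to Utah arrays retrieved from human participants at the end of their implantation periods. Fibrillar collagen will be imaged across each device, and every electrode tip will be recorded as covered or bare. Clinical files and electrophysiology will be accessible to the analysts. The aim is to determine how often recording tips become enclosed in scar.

The customary first move would be to tally collagen-covered tips as fibrotic. That can overcount, because such coverings can incorporate native pia. Analysts will instead begin by tracing vessels on second-harmonic scans of each uncleaned array and overlaying them on that participant's pre-implant cortical photograph. Shared paths identify pia, though they leave room for accompanying scar. Spike histories will then be plotted for the corresponding electrodes, with large amplitudes taken as evidence against unsuccessful penetration. Results will distinguish tissue containing native pia from collagen-rich tissue whose source is undetermined.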